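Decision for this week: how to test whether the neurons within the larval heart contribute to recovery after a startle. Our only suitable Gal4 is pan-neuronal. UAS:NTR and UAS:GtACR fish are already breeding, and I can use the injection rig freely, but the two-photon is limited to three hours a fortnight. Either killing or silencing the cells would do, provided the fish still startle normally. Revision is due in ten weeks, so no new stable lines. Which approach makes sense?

I'll pilot NTR with metronidazole injected into the caudal vein, keep GtACR as the fallback, and save the two-photon for a small confirmatory ablation. Bathing would kill neurons throughout the startle circuit, but injection can ablate heart cells preferentially, probably because they receive the bolus before it disperses.

This week I'll confirm that the Gal4 labels cardiac neuron cell bodies, with no myocardial expression, since either effector there could stop the heart. These neurons may be scarce or absent at 5 to 7 dpf, forcing a later assay.

I'll compare single and three daily injections, about eight larvae per dose, alongside vehicle and drug-injected NTR-negative siblings, choosing the lowest exposure that depletes cardiac neurons. Selectivity is uncertain with this driver, older larvae or NTR 2.0, so I'll check startle and look for loss in the retina, brain, spinal cord, and vagal and sympathetic ganglia. Then I'll compare heart rate recovery half-times, starting with 15 to 20 larvae per group across three clutches.

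If no dose is selective by week three, I'll switch to GtACR. I'll embed unanaesthetised larvae in 1.5 to 2% agarose and make a 50 to 100 µm cardiac spot with a field stop or fibre, using about 515 nm for GtACR1 or 470 nm for GtACR2. I can titrate upwards from roughly 10 µW/mm² while filming in infrared. Switching the light on just after the tap leaves the startle intact. I'll interleave light and dark trials several minutes apart. Opsin-negative siblings control for seeing the light, a nearby off-heart spot for scatter to the brain, and light without a tap for baseline effects. The spot also hits vagal and sensory fibres, and GtACR can briefly excite axons.

Either way, attributing an effect to resident neurons needs laser ablation, so I'll book the sessions now. I'll target cell bodies in prescreened, premounted larvae, briefly arresting the heart with BDM if motion demands it, then check cell loss and test startle the next day alongside identically handled shams.

If neither drug nor light stays confined, laser ablation becomes the main experiment, at perhaps six to ten larvae per session. If that proves impractical, I can inject UAS:GtACR into Gal4 embryos and select mosaics with cardiac but no vagal labelling, although partial coverage would make a negative result weak.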